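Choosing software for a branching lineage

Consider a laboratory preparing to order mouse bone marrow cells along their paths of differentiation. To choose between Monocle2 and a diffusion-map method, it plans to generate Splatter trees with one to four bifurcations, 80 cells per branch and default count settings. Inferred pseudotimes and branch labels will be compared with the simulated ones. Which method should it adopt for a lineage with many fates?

A pseudotime ranking can depend on the simulator. In embeddings of such Splatter trees, endpoints and branchpoints often sit near earlier segments. Monocle2 loses considerable pseudotime accuracy as these short-circuits increase, whereas diffusion maps hold up. On sparsely sampled PROSSTT trees, tools using Monocle2's DDRTree embedding overtake diffusion maps on more complex trees, except the very largest. Diffusion maps assign branches best on both.

The laboratory should therefore add PROSSTT trees with one to four bifurcations and 80 cells per branch, run both methods on everything, and tabulate pseudotime and branch accuracy at each bifurcation count.

Is this sure to identify the better method for marrow? No. It reveals whether the ranking depends on the simulator, without explaining why or guaranteeing performance in tissue. Insufficient divergence in Splatter is the likely cause, but it is only partly tested, and noise or embedding could be responsible.

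Adopt a method whose advantage holds on both simulators. Count a win confined to short-circuited trees if their noise-free branches are well separated, and otherwise report it as specific to those simulations.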